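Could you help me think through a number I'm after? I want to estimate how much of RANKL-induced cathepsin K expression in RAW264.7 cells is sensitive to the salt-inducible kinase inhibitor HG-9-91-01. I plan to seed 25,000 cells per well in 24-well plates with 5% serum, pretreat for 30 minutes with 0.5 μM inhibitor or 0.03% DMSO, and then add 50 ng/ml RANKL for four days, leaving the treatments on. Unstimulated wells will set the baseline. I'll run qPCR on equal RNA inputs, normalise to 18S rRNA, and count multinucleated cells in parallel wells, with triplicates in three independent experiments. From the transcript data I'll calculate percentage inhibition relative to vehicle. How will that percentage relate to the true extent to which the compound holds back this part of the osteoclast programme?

Cathepsin K mRNA originates in both committed mononuclear cells and fused osteoclasts. Over four days the inhibitor could reduce the number of cells that commit, the transcript made by each, or both. Either counts as holding back the programme, and whole-well lysis collects both populations, so incomplete fusion does not itself hide any transcript.

Before lysis, RNA can leave with dying cells. Mature RAW264.7 osteoclasts are short-lived, and their loss from vehicle wells would understate inhibition, while selective killing by the compound would overstate it. Either would need to remove a substantial share of the expressing cells. If true inhibition were 90%, losing a fifth of the vehicle signal would still give about 88%. Day four is a usual harvest time, around peak formation, and extensive death should be evident in the parallel wells and RNA yields.

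After extraction, the transcript is expressed relative to 18S, which comes from every cell. Equal RNA input removes simple differences in cell number, although a change in ribosome content per cell would remain. A 20% shift would move a true 90% inhibition by only about two points, or a true 50% by about ten. That is modest beside the strong induction expected with RANKL. Reverse transcription should use random primers, since oligo(dT) largely leaves 18S behind, and the cDNA should be diluted enough to keep 18S in range. Other extraction and copying losses should be similar across groups and cancel.

The percentage should therefore be a fair estimate of how much RANKL-induced cathepsin K expression the compound prevents at 0.5 μM on day four, with no large bias expected in either direction. It should be calculated from linear, normalised values as 100 × (vehicle − inhibitor)/(vehicle − unstimulated). Multinucleated cell counts will probably fall alongside it, though not necessarily by the same percentage, because fusion is a separate step.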